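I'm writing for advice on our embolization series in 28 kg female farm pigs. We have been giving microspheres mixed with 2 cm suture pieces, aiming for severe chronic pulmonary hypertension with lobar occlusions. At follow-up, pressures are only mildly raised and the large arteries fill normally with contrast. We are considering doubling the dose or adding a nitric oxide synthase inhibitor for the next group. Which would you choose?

Readings like yours arise when small emboli wash through the central arteries and scatter into peripheral branches. Doubling them risks acute right ventricular failure without securing lobar occlusion, and the inhibitor will not create proximal plugs.

Change the length instead. Sterile size 0 silk in 15 cm strands catches in large vessels and remains there, so you can omit the beads and drug.

With continuous pressure recording, flush one strand at a time through a long 6 Fr sheath, pushing firmly on a 10 mL syringe of saline. Anticipate 15–30 per procedure. Schedule three procedures a week apart, on the left, then the right, then the left, always preserving the right cranial lobe branch. Their respective endpoints are mean pulmonary pressures over 40, 45 and 50 mmHg. Break off sooner for reduced output, a systemic mean under 60 mmHg or complete occlusion, and still plan for losses.

Reassess after another four weeks, looking for central plugs and a mean near 50 mmHg. The scant evidence comes from young males, so try a few females before committing the group.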